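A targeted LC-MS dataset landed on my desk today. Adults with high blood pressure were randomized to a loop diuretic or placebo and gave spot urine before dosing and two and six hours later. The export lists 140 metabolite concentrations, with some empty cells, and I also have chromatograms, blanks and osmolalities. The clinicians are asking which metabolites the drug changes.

Our usual script fills gaps with half the minimum and divides by osmolality. What would that do here? Wherever the drug dilutes urine, peaks will vanish, and my filler will be divided by a smaller number. A steady solvent background would behave likewise. I could manufacture a drug response in just one arm.

I need to open the chromatograms from the weakest urines, verify the integrations against blanks, and tally values under the quantification limit per arm and hour. Clean predose peaks cannot vouch for later ones. Where an analyte is mostly unmeasurable, I abandon that comparison. A few low measurements can remain with flags, while true nondetects enter as censored.

Does each surviving analyte actually dilute? On log axes, raw concentration against osmolality should have a slope around one. I'll check within arm and hour as well, because real drug responses can distort the overall line. Nearly constant analytes move to a separate, undivided table with an explanation. That takes judgment about precision and slope error, as there is no established boundary.

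Only then do I divide and take logs, revisiting any hit shaped like 1/osmolality.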